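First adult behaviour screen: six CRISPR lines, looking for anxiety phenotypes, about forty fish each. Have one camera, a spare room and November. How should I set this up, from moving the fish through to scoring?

I'd use the novel tank test, comparing each line with its own wild-type siblings, ideally 20 of each, balanced for sex.

1. Pilot on spare wild types in week one, then test about 20 fish daily for 12 days, mixing genotypes within each day. Clip and genotype at least two weeks beforehand.

2. Heat the room and hold the water at 27 to 28°C, because November cold can mimic anxiety.

3. Move fish in covered, insulated tanks and let them settle for an hour. Keep feeding and testing hours consistent.

4. Film a 1.5 L tank from the side at 30 frames per second, with diffuse backlighting, locked focus and exposure, and yourself hidden but the tank open to the room. Two tanks with an opaque divider double your throughput.

5. Start recording, transfer one fish gently and film for six minutes. Randomise the order and change the water between fish.

6. Track blind in EthoVision or the free ToxTrac. Make bottom-third time your primary measure, adding top-third time, latency to the top, freezing, and distance to flag motor defects.

7. Include sex and day in the analysis, and correct for six comparisons.

8. Finally, film each genotype in shoals of ten in a larger tank (five minutes settling, ten recording), both exposed and enclosed in black panels, matching brightness and counterbalancing order. Enclosure can hide bottom-dwelling or reveal surface-dwelling in mutants without shifting wild types, though how commonly is unknown. With two shoals per genotype, treat this as exploratory.

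These numbers only detect large effects, so confirm hits in a fresh clutch. A light/dark test, filmed from above a few days later, is a good further assay, especially if a line has buoyancy problems.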